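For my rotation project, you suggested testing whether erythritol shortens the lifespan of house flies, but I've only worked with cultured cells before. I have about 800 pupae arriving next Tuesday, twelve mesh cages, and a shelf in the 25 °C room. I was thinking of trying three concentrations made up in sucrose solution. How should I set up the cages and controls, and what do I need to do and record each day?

I'd use three cages each of 0, 0.5, 1 and 2 M erythritol, all in 0.5 M sucrose, with 50 flies per cage. That allows for pupae that don't emerge. Add a couple of ventilated tubs of spare flies on water alone to show how quickly starvation kills.

Let the pupae emerge with sucrose and water. When adults are one to three days old, chill them briefly, sort on a cold tray, and randomly assign 25 of each sex per cage (females have wider-set eyes). Allow a day's recovery and replace casualties before starting.

Give each cage a lidded cup of solution with a cotton wick, plus separate water so thirst doesn't masquerade as toxicity. Aim for 12 hours of light and 50 to 60% humidity. Refrigerate stocks, redissolving any crystals, and replace feeders every two days, or sooner if they crust.

At the same time daily, remove and record the dead by cage and sex, top up water, rotate cage positions, and note temperature and humidity. Count flies as dead only if they don't respond to a brush. Stop at 21 days, censoring escapees and survivors, then plot Kaplan-Meier curves and treat cages as your replicates, much like culture wells.

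Put blue food dye in all four solutions. Blue guts on day one help distinguish poisoning from refusal to feed.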